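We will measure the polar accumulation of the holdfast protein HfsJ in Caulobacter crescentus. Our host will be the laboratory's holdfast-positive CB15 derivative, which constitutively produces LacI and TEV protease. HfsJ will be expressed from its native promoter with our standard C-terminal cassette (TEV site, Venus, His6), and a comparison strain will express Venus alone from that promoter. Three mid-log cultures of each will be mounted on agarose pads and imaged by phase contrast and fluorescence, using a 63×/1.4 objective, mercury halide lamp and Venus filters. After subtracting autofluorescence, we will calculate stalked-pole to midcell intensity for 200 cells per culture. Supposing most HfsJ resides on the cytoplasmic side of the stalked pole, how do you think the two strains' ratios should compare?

At face value, HfsJ–Venus should give a stalked-pole to midcell ratio well above one, while freely diffusing Venus should give about one, or slightly less because the cell tapers.

That expectation requires Venus to remain attached, yet the linker contains a TEV site and this host constitutively makes TEV protease. With HfsJ on the cytoplasmic side of the pole, the site shares a compartment with the protease from the moment it is translated. Venus takes minutes or longer to mature, and a generation lasts roughly 90 minutes or more, leaving ample opportunity to cut a linker designed to be accessible. Released Venus stays fluorescent and crosses the cell in well under a second, wherever HfsJ remains.

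The two strains should therefore give similar ratios near one, with at most a weak polar excess from uncut fusion, even though HfsJ itself is polar. Replace the TEV site with a noncleavable linker or use a host without the protease, and confirm full-length fusion on an anti-GFP western blot before imaging.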